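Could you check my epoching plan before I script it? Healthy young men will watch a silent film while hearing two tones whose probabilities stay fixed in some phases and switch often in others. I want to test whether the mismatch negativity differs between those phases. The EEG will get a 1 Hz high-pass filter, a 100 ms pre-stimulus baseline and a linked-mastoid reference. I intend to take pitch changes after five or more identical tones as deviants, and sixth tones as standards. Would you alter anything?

Your labels can stay. The case to watch for is this task processed with a 0.1 Hz high-pass filter, an average reference and no baseline correction. There, demanding five repetitions gives a strong overall mismatch negativity but sometimes misses the difference between phases. For that pipeline I would have you prespecify at least two preceding identical tones, with as many standards as deviants at each run length.

You, however, are combining a 1 Hz filter, a 100 ms baseline and linked mastoids, and with those three together the five-repetition rule detects the difference. Treat them as a package, since you cannot assume that any one would suffice alone. Remember too, when describing the shape of the response, that strong filtering can distort waveforms.

Mark each pitch change that follows at least five identical tones, and mark the sixth tone of each run that gets that far. Average both trial types within each phase for every participant, subtract standard from deviant, and test stable against volatile with correction across sensors and times. Go ahead and script it that way.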